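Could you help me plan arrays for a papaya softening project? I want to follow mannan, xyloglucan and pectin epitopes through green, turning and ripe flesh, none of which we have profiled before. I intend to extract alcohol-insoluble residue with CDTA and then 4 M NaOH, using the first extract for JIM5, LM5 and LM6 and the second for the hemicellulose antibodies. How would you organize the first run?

Assigning pectin antibodies to CDTA and hemicellulose antibodies to alkali is customary, but it hides anything that comes out in the other solvent. Ripe mango and banana give more mannan signal in CDTA, and mango gives substantial xyloglucan signal there too. Conversely, galactan and arabinan signals can peak in NaOH in spikemoss and the grass Brachypodium. For papaya these are risks to check, since a change in solubility could pass for a loss during ripening.

1. Extract equal masses of residue from all three stages.
2. Probe both extracts with the whole panel, printing dilutions so that you can compare unsaturated spots.
3. Try LM19 with JIM5 on the NaOH extracts. JIM5 binding after alkali depends on the material, and LM19 recognizes unesterified homogalacturonan. If only LM19 binds, use it there.
4. Verify unexpected signals by pretreating arrays with increasing doses of the matching enzyme, such as mannanase, alongside buffer controls.

For the main experiment, omit an antibody from an extract only if its signal there is consistently negligible at every stage. Otherwise, keep it on both.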